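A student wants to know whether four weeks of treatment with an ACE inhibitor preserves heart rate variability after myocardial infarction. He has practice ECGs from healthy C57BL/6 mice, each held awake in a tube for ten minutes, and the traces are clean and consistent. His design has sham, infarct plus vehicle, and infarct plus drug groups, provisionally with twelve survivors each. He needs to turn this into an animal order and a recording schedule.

**1. How do these data arise, and what does that mean for testing the drug?**

Autonomic nerves vary the time between beats. SDRR is the standard deviation of those RR intervals, and RMSSD is the root mean square of their successive differences. In a restrained C57BL/6 mouse, the heart beats fast and evenly, probably because sympathetic drive dominates. Infarction can hardly lower either index further, so even an effective drug would have no visible deficit to prevent. C57BL/6 × 129/Sv F1 hybrids begin with three to four times as much variability and lose roughly 60–80% of it.

**2. What should he establish before committing to a strain?**

He needs a high baseline in his own tubes, particularly since findings differ among laboratories. He should acclimatise a few C57BL/6 mice and hybrids, such as B6129SF1/J, as planned for the experiment, then record for ten minutes. The hybrids should be severalfold higher.

Next he should record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). If the extra variability is autonomic, the strain gap will close. A drop in RMSSD alone is insufficient, because blockade roughly halves it in either strain.

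**3. If the hybrids pass, what should he order and measure?**

He should use both sexes, aged three to six months, and recalculate group size from the pilot's spread, allowing for a smaller infarct effect and only partial protection. About half will die after infarction, so each survivor requires 2.5 males or two females. If twelve per group still suffices, 24 infarcted survivors split equally by sex require 30 males and 24 females, with shams added.

He should record on days 3, 7, 14 and 28, skipping day 1 because of surgery and buprenorphine. Vehicle-treated infarcted mice must fall below shams before he can judge preservation. Heart rate is no substitute, since intrinsic slowing after infarction may conceal sympathetic acceleration.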